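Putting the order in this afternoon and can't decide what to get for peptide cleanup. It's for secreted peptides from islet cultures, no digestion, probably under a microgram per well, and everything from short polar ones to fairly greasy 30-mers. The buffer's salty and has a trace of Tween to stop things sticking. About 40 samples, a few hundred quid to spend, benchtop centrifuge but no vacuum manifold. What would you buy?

I'd buy Empore SDB-RPS disks and make StageTips. Their mixed-mode binding lets you wash away salt and Tween, which ordinary C18 would concentrate with your peptides. One pack, plus centrifuge adapters and low-bind tubes, should fit your budget.

- Acidify to 1% TFA and load onto two or three conditioned plugs at about 1,000 g.
- Wash with 1% TFA in isopropanol, then 0.2% aqueous TFA.
- Elute with fresh 5% ammonium hydroxide in 80% acetonitrile, and dry promptly.

Very short polar peptides are the likeliest losses, so first test standards spiked into your actual buffer, keeping the flow-through and washes. If those escape, try hydrophilic interaction (HILIC) tips, which hold polar peptides while detergent washes through, but check recovery, since your salt and 30-mers may precipitate in the 90% acetonitrile used for loading. If you'd rather not pack tips, buy them ready-made. C18 spin tips are the simpler choice only if you can drop the Tween.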